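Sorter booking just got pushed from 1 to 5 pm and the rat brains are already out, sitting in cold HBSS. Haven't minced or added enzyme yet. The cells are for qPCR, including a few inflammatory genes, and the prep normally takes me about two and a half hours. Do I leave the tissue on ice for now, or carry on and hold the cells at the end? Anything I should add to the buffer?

Leave the tissue intact on ice and start at about 2:15, which gives you 15 minutes in hand. Cold tissue changes its transcription slowly, whereas digested cells have already begun a stress response and will clump and die while they wait.

Move the brains into plenty of cold Hibernate-A if you have it. Otherwise, use fresh HBSS with 10 to 15 mM HEPES at pH 7.4, making sure it contains glucose (about 5 mM). Keep them submerged and don't let them freeze.

For inflammatory genes, the warm digest is the bigger concern, as it induces transcripts such as Tnf, Il1b and Ccl2. Actinomycin D at 5 µg/ml in the digest limits this, though it is toxic and light-sensitive. Only add it if these samples won't be compared with earlier ones prepared without it.

If the booking slips again after digestion, hold the cells on ice in calcium- and magnesium-free buffer with 0.5 to 1% BSA. Filter and add viability dye shortly before sorting, then collect straight into lysis buffer.

Process the groups in mixed order and record the extra cold time. Including Fos and Egr1 in the qPCR will help show whether today's batch was unusually stressed.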